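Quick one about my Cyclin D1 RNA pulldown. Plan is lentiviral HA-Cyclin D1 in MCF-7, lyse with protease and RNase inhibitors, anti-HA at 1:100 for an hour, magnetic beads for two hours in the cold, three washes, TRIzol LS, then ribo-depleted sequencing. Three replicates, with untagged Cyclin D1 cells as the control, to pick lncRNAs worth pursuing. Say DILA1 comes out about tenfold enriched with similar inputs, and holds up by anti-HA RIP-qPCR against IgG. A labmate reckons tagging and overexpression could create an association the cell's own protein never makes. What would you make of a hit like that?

For DILA1 to reach your reads, it has to be released in the lysate, stay on the beads through three hours of incubation and three washes, and survive extraction and library preparation. Insoluble complexes are left behind and weak ones wash away, which mostly costs you hits. RNA that sticks to beads or antibody should also appear in the untagged control, and similar inputs exclude a simple rise in DILA1 expression. Tenfold enrichment therefore points to RNA travelling with HA-Cyclin D1, and the qPCR makes a library artefact unlikely.

Your labmate's concern is not formally excluded, since both assays capture the same tagged protein. But HA is a nine-residue, net acidic peptide and a poor candidate for creating an RNA-binding site. Overexpression can increase occupancy of a weak site, so it may inflate the enrichment. To create the association outright, it would have to drive binding that is negligible at native levels, and MCF-7 cells already make plenty of Cyclin D1. That becomes more plausible with a very large excess or mislocalised protein, neither of which you describe. A Cyclin D1 blot against parental cells would size the excess.

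Without crosslinking, RNA can also change partners in the lysate or come down through a bridging protein. Indiscriminate pickup should enrich many abundant RNAs, so check that DILA1 stands out in your sequencing. Bridging would still be an association, though it limits any claim of direct binding.

I would treat DILA1 as a credible hit, more likely to reflect a real association than one manufactured by the construct, and well worth pursuing. Your design is suitable for picking candidates as it stands. The natural next step is RIP-qPCR with an antibody to endogenous Cyclin D1 in parental MCF-7 cells, followed by UV crosslinking if you want to establish direct contact in living cells.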